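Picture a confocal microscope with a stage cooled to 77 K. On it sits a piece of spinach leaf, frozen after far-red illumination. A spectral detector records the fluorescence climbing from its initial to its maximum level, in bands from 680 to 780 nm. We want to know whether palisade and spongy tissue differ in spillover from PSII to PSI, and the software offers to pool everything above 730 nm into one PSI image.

Look at that pooled band. It reaches wavelengths where PSI has dwindled but PSII's tail carries on, imitating spillover. So keep your bands separate and plot Fv/Fm, called R, for each tissue. Image PSI at the dip, around 750 nm.

Then estimate the PSII share still present. Using your Fm spectrum, write that share as γ = (a + bλ)/Fm, and fit R = γR690 + (1 − γ)RI from 730 to 780 nm, varying a, b and the PSI-only ratio RI. Check that the model reproduces your dip. Only then compare spillover, using (R/R690 − γ)/(1 − γ).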